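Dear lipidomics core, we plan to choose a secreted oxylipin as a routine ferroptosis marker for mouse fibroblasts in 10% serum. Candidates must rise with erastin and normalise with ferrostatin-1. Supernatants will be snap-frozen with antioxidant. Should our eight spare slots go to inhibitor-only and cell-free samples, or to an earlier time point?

Dear colleagues, oxidation in storage is the usual concern, but your antioxidant and freezing address it. I am more struck that selection rests on reversal by a single drug. When a blocker disturbs two contributors to a signal, its nominal target gets credited with both. Some calcium channel blockers, for instance, also shrink a neuron's voltage spike, probably inflating their channel's apparent share of calcium entry.

Your second contributor is resting prostaglandin release, which ferrostatin-1 can lower in healthy fibroblasts. A prostaglandin could thus normalise without depending on ferroptosis, and you would adopt a misleading marker.

Please send four inhibitor-only and four cell-free samples, incubated alongside the rest. Keep candidates whose erastin response largely disappears when co-treatment is compared with inhibitor alone. Also require erastin samples to exceed both vehicle and cell-free medium, since many oxylipins look elevated just because dying cells stop consuming them.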